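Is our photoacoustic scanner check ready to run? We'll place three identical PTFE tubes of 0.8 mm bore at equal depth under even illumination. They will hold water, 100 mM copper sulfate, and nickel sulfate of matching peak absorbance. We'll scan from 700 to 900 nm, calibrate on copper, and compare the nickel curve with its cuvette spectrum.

The common worry is that pulse energy changes across the sweep, but your copper calibration divides that out. What made me pause was the comparison of a thin tube with a cuvette, which has about a twelfth as much wall per volume. A solute that is scarce and attracted to surfaces can end up largely on the wall, in an altered state. Micromolar indocyanine green in water adsorbs to PTFE and apparently aggregates, giving a ring and a redshift of about 20 nm that could pass for instrument error.

Your absorbers, though, are concentrated, hydrated metal ions. They stay in solution and vastly outnumber anything the wall could hold, which is why these salts make stable standards in such tubing.

Run it as written. Average over each tube, subtract background, and multiply the nickel signal at each wavelength by copper's absorbance over copper's signal. If that reproduces nickel's cuvette spectrum, the scanner passes.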